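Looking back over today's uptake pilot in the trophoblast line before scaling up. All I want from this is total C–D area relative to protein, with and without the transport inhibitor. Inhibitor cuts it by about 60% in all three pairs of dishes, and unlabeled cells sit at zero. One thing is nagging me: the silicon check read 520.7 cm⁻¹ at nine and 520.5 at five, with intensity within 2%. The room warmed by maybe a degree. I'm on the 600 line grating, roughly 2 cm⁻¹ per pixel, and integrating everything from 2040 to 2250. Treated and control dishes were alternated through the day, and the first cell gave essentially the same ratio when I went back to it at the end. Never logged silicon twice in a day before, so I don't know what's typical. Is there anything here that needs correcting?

Nothing needs correcting. A shift of 0.2 cm⁻¹ over a day is ordinary for a room that warms by a degree. It is a tenth of a pixel on your grating and has a negligible effect on an area integrated across 210 cm⁻¹.

The 2% intensity change is also normal and largely cancels in the ratio to protein. Alternating the dishes protected the comparison from drift, and your repeat of the first cell shows directly that the measurement held steady. None of this could account for a 60% reduction in all three pairs.

Go ahead and scale up with the same routine:

- Keep the integration window, baseline method and protein band fixed, and continue alternating dishes and including unlabeled cells.
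- Log silicon at the start and end of each day. As a working rule, I would recalibrate for a shift approaching 1 cm⁻¹, and check focus and laser power if intensity moves by more than about 10%.
- Put the extra effort into independent cultures on different days, with perhaps 15 to 20 cells per dish. Average the cells within each dish and compare the paired dish means, since cells sharing a dish are not independent replicates.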